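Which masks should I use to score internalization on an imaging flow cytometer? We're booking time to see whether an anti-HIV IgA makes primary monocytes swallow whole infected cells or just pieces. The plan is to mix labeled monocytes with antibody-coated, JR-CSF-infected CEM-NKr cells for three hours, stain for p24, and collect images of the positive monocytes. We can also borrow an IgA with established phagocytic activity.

Use an eroded monocyte mask to locate internal p24, with surface CD3 staining to flag attached targets. But first make sure you'll have events to score. Infected CEM-NKr cells can produce no detectable antibody-dependent uptake by primary monocytes, whereas infected primary CD4+ T cells produce a clear signal. A camera won't fix that, and you could spend your booking photographing background.

Reports from different labs are mixed, so do a short run with both targets and a single monocyte preparation. Treat 30,000 targets with the borrowed IgA at 0.5 µg/mL, matched irrelevant IgA or no antibody for 30 minutes at 37°C. Add 90,000 labeled monocytes for three hours. Set p24 positivity from the no-antibody sample, then subtract the irrelevant-IgA percentage from the active-IgA percentage.

If both targets fail, check IgA binding and monocyte CD89. Otherwise, take a target that clearly exceeds background, or use primary CD4+ T cells if you can't do the short run. Test your own IgA on that target, and sort the internal p24 images into whole cells and smaller puncta.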